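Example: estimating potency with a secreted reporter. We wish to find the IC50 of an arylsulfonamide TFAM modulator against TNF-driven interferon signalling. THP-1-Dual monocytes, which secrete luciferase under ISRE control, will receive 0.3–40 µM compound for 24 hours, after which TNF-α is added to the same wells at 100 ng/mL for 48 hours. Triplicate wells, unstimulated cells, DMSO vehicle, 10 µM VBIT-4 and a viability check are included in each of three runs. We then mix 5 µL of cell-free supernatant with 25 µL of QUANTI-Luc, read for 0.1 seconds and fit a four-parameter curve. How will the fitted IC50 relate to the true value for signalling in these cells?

Let's ask what this assay was built around: THP-1 cells given a strong interferon stimulus, secreting a stable luciferase into medium that doesn't disturb the enzyme. We have the same cells, but we have added a compound, a slower stimulus and a longer incubation.

First, we rely on light being proportional to enzyme, and the compound travels into the reading with the supernatant. Some aryl sulfonamides inhibit coelenterazine luciferases, so that deserves a thought. Our 5 µL becomes 30 µL, leaving 0.05 to 6.7 µM compound. To distort a cellular IC50 of a few micromolar, it would need to inhibit this particular enzyme at around 1 µM or below, with substrate present. That is possible, but such a broad chemical class does not make it likely. Adding compound to supernatant from stimulated, untreated cells would check it in minutes.

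Second, we rely on accumulated reporter mostly reflecting the stimulus. Without a medium change, we keep whatever was secreted during the first 24 hours, and TNF induces interferon signalling indirectly and fairly slowly. However, 48 hours gives that response time to develop, and the compound is present throughout, so there is no early period of uninhibited TNF signalling. Basal secretion mainly raises the floor, which our unstimulated wells reveal and the four-parameter fit accommodates.

Third, we rely on comparable cell numbers. Three days with a mitochondrial modulator could slow growth, but it would take a substantial loss near the curve's midpoint to move the IC50 much. Our viability check would expose that, while VBIT-4 shows whether the response can be suppressed as expected.

We should therefore expect the fitted IC50 to be a fair estimate of the signalling value, within ordinary variation of roughly twofold, provided the doses bracket the transition and viability holds. We would report it as cellular potency for this 24-hour pretreatment and 48-hour stimulation, which need not equal affinity for TFAM.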